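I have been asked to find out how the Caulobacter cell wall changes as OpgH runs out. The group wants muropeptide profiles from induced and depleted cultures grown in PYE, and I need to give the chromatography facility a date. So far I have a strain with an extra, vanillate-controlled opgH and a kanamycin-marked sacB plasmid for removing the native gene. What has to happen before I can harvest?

First I must make the deletion in M2G with 0.5 mM vanillate, because every sample depends on recovering that strain. It is tempting to use PYE throughout to match the final cultures. But construction can fail there, although an established strain grows well in PYE with inducer. Low osmolarity is a plausible reason, still unproven.

I don't know which stage is fragile, so recovery, integrant selection, outgrowth, sucrose plates and patches all get M2G and vanillate. At 30°C, I should budget three to five days per plating, which puts the harvest weeks away.

I'll check about 24 sucrose-resistant, kanamycin-sensitive colonies by PCR from outside the arms. If none has the deletion, I'll examine my medium and complementation before ordering more polymerase.

I'll book the facility only after spot dilutions show vanillate dependence. Then I can move to PYE, wash the cells and split them with and without inducer. Bulges near the stalked pole should appear after roughly five hours of depletion, so a microscopy pilot will set my harvest times.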